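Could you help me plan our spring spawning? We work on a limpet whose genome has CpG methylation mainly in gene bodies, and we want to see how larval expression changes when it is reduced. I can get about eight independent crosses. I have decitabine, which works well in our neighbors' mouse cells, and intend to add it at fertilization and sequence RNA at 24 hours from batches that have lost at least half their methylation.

Cytidine analogs behave unpredictably in invertebrate embryos, even among relatives. Decitabine may block cleavage, and a tolerated analog may remove only a few percent of methylation, so drop the halving requirement.

Pilot decitabine beside GSK-3484862 at about 5 µM and zebularine at 10, 25, 50 and 100 µM. Measure methylation by shallow enzymatic methyl sequencing in three or more crosses with paired solvent controls. Take the lowest dose that consistently demethylates while sparing gastrulation and body plan. For 80% power, budget roughly 8(s/d)² + 2 crosses, where d is your observed loss and s is the standard deviation of paired differences.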